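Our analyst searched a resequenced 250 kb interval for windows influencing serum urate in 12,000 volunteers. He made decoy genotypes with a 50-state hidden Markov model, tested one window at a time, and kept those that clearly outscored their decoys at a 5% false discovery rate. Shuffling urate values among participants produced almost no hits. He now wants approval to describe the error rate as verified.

The shuffled traits contain no causal signal, so they cannot reveal the weakness of this pipeline. Marginal tests absorb effects from correlated causal variants. If the decoys, or knockoffs, preserve too little of that correlation, real null windows win too often. This is a plausible reason why hidden Markov knockoffs can exceed their target with such scores, at common and rare frequencies alike.

Approval should wait for a test of the generator and score together. He should plant realistic effects in hundreds of traits simulated on these genotypes and repeat the entire analysis for each. He should average the proportion of chosen windows with no planted variant, entering zero for empty lists. Repeating this at several distance tolerances will separate near misses from remote errors.

The preferred replacement is sequential regression. After grouping tightly linked variants, he should regress each dosage on correlated neighbors outside its group and any knockoffs already made for them, then add permuted residuals to the predictions. That version needs the same check. If he keeps the original list, he should quote its simulated error rate.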